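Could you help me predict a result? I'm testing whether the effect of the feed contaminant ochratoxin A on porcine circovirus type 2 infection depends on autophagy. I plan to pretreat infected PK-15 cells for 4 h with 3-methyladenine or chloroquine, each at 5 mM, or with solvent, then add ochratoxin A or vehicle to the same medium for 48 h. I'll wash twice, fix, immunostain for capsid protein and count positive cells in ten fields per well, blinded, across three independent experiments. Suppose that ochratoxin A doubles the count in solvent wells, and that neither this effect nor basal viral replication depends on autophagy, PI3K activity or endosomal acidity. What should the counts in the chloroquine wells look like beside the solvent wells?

Let's start with what we count: capsid-positive cells that are still attached after two washes. If the inhibitors only blocked pathways that don't matter here, we would expect the same baseline and the same doubling everywhere. But that requires the cells to survive.

Could toxicity be large enough to matter? For 3-methyladenine, 5 mM is a usual concentration. Chloroquine is normally used at roughly 5–50 µM for long incubations, so we are at least a hundredfold above that, for 52 hours without a washout. As a weak base, it accumulates in lysosomes, and at this exposure we should expect severe swelling, membrane damage and death of nearly the whole monolayer. The washes then remove the dead cells, infected or not.

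So we should see counts near zero in the chloroquine wells, with or without ochratoxin A, while the solvent wells show their doubling. That could look like dependence on autophagy, but it would reflect loss of host cells. We should check whether 5 µM was intended, find a dose that blocks LC3-II turnover while preserving viability for 52 hours alongside ochratoxin A, and report both total nuclei and the percentage that are capsid-positive.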